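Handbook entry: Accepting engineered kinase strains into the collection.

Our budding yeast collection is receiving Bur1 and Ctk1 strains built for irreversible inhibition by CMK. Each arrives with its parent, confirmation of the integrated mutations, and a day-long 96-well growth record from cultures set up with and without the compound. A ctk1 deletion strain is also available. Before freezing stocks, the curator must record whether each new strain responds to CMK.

The customary check compares liquid growth rates, but it can reject good strains because recovery may begin about one cell cycle after dosing. Base acceptance on plates, where inhibition can last for days.

1. Prepare YPD agar with 10 µM CMK, added after cooling to protect the compound, and control agar with 0.1% DMSO.
2. Spot threefold dilutions of density-matched mutant and parent until colonies are separate, so that few cells share plenty of drug.
3. Grow for two to three days at 30°C. Judge each strain against its own solvent plate, since the mutations can impair growth themselves.
4. Require an unaffected parent and little or no growth of the Bur1 strain on CMK. Ctk1 is nonessential, so expect merely smaller colonies, and include the deletion and additional plates at 16°C.
5. Confirm by blotting a substrate before and 15 minutes after adding 20 µM CMK, ahead of recovery. For longer treatments, try redosing every 20–30 minutes and blot again.
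6. Record both plate and liquid behavior, because outcomes vary between kinases and laboratories.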